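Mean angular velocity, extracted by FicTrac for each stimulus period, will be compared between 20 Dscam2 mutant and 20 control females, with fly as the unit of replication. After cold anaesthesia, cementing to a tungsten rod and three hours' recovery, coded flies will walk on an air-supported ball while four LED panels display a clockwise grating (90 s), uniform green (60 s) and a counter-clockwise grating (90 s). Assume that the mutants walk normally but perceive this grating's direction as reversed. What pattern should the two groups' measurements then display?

I first ask what could turn a fly besides the grating. An off-centre tether, uneven airflow, tracking misalignment or unequal panel brightness could each add a bias, and tethering differs between individuals. But each fly keeps the same mount for both directions, so a steady bias keeps its sign while the visual response reverses. Subtracting the counter-clockwise mean from the clockwise mean removes it, and the uniform period gives an approximate view of it.

Would that cancellation really hold? Clockwise always comes first, so direction is tied to time, and fatigue or adaptation could weaken the second response. That would change its size, though, without changing its sign. To mimic reversal, the bias would have to drift by more than the entire optomotor difference within four minutes, consistently and only in mutants. With normal walking, identical handling and three hours' recovery, I find that implausible. A brief aftereffect might enter the uniform period, but should contribute little to the following 90-second mean.

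I therefore expect opposite patterns. Taking the fly's intended clockwise turning as positive, remembering that the ball rotates the other way, controls should be positive during the clockwise grating, near zero during uniform green and negative during the counter-clockwise grating. Mutants should be negative, near zero and then positive. The clockwise minus counter-clockwise difference should be positive in controls and negative in mutants, although the magnitudes needn't match. Flies that simply couldn't see the motion would instead give a difference near zero.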